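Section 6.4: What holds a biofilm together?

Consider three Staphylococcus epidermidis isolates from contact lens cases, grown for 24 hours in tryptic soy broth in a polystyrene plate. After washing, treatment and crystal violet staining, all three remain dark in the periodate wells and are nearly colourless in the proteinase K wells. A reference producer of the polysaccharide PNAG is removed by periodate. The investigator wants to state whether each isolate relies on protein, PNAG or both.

Treat fresh biofilms with dispersin B, which cleaves PNAG, at 20 µg/ml for 30 minutes at 30°C. Calculate percentage removal as 100 × (1 − treated/buffer control), using blank-corrected absorbances. For these protease-sensitive isolates, removal clearly beyond replicate variation means that both PNAG and protein are needed.

The original plate cannot decide this, because periodate can spare a PNAG-dependent biofilm even while stripping the reference. Laboratories differ, and some never encounter such resistance, so compare both reagents on your own strains. Until then, report "protein contributes; PNAG undetermined, possibly mixed".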